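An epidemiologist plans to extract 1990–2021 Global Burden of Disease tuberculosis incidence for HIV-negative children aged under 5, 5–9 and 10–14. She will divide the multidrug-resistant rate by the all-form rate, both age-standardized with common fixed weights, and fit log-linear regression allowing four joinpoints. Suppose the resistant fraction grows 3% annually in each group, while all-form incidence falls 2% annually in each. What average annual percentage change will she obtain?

I start with the bacillus in a child who develops tuberculosis. From minute to minute it faces immune attack and perhaps drugs, but its resistance is encoded in its chromosome and persists through the wait for diagnosis or the transfer of a specimen. This analysis adds no handling that could change its state. Many such bacilli are never cultured at all, so the Global Burden of Disease figures are modeled estimates. That limits what I can claim about real infections, although it leaves the supposed trends intact.

Could age standardization create or distort a trend? The ratio of the two standardized rates is an average of the three resistant fractions, each weighted by its standard weight times its all-form incidence. If the groups had different resistant fractions and their incidences fell at different speeds, those effective weights would drift. Here, however, every incidence is multiplied by 0.98 each year and the standard weights are fixed, so each group's relative contribution stays constant. The distortion is exactly zero.

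I can check this directly. Each group's resistant rate is multiplied annually by 1.03 × 0.98, or 1.0094, and so is their weighted sum. The denominator is multiplied by 0.98, leaving the ratio multiplied by 1.03. Its logarithm is a straight line, so no joinpoints are needed, and any fitted segments would share one slope.

She will obtain an average annual percentage change of +3.0% in the multidrug-resistant share, about a 2.5-fold rise over 31 years. The resistant incidence rate itself rises only 0.94% annually.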